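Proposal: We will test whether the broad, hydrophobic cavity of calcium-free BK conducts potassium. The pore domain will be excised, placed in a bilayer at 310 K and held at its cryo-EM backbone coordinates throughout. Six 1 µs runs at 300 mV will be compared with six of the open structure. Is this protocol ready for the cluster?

Review: One choice fixes the geometry whose consequences you want to discover. When a small rearrangement decides an outcome, preventing it decides the outcome in advance. In calcium-free BK, the inner helices shift together and present hydrophobic side chains to the cavity, which then loses water and largely stops passing ions. Your backbone cannot shift, so you would record an open-like current and classify the pore as conducting.

Please revise before running, since restraints kept through production bias this test toward conduction. For both structures, restrain for about 50 ns, then free the whole protein for at least 200 ns at zero voltage, until hydration and helix spacing settle. Confirm that the tetramers remain intact, and collect currents unrestrained. Call the relaxed pore non-conducting only if both its water count and its current fall well below the open control's.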